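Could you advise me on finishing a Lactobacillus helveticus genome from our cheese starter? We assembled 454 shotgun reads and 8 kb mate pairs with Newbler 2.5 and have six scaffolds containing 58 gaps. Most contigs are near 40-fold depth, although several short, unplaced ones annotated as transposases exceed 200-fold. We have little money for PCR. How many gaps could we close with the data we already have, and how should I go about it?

Most people would first paste a transposase contig between the flanks, or merge only where the ends agree completely. Pasting duplicates sequence, because Newbler contigs can overlap by hundreds of bases. Strict merging rejects real joins, because a contig built from several repeat copies often ends in the flank of just one, and that tip mismatches everywhere else. Many of your gaps may close if you proceed as follows.

1. Search the 1,000 bases on either side of each gap against all contigs with BLASTN, on both strands. Start with identity above 95% and an E-value below 1e-10, judged on the aligned segment alone. These are working thresholds.

2. Keep correctly oriented hits extending into the gap, even if the repeat's tip is unaligned. Your depths suggest five or more copies. There is no established limit on tip length, so inspect each alignment and see whether the tip matches another gap's flank.

3. Search onward from each added contig until the sides meet, reusing repeats as needed.

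4. Align the path, cut off disagreeing repeat tips, and retain the unique flank there. Only then build the consensus, counting overlaps once. Otherwise you import DNA from another locus.

5. Where the flanks also join directly, test the insertion first. Target-site duplications can produce false direct joins that survive read mapping.

6. Compare each fill with its mate-pair estimate. If it is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, look for clipped reads from a strain lacking the insertion.

7. Retain similar alternatives with partial depth as unassigned strain variants.

8. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors using mates anchored in unique sequence.

Save your PCR budget for unsequenced regions, ribosomal operons and long arrays of short repeats.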